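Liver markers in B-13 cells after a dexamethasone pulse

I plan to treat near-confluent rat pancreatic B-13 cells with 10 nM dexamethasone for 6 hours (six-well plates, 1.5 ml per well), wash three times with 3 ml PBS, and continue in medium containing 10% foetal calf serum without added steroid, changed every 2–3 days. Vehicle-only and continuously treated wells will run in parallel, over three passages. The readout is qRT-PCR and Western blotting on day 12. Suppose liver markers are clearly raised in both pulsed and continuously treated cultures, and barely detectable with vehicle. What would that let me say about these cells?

My first question is whether the pulse really ends at six hours, since dexamethasone is potent and leftover steroid could mimic a lasting response. Each well starts with 15 pmol. If roughly 50 µl remains after each aspiration, three 3 ml washes dilute the free steroid about 200,000-fold, even before fresh medium goes in. Receptor activation needs something approaching nanomolar concentrations, so liquid carryover is negligible.

Cells and plastic could hold more. If I allow a rough 1–2% of the dose to survive washing and all enter the fresh medium, I get 0.1–0.2 nM, well below the receptor's dissociation constant of a few nanomolar. Dexamethasone binds reversibly, leaves its receptor over minutes to hours at 37 °C and crosses membranes readily, so each of the following medium changes would cut that remainder sharply. Receptor activity could trail on for some hours, but sustaining it for days would need a large reservoir that I have no reason to expect. Medium conditioned by washed wells could be tested on untreated cells if I wanted direct confirmation.

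I also consider the glucocorticoids in serum, and prolonged confluence. The vehicle wells share both and barely express the markers, so neither is sufficient to cause the change, although serum could still help maintain it.

I would conclude that six hours of 10 nM dexamethasone is enough to set off a shift towards a hepatocyte-like phenotype that is evident in RNA and protein about twelve days later, without further added steroid. That fits a brief trigger starting a programme which the cells then carry forward. These bulk measurements would not tell me what fraction of cells converted, whether the change is permanent or epigenetic, or whether the cells function as mature hepatocytes. Immunostaining, longer follow-up and functional assays would address those further claims.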